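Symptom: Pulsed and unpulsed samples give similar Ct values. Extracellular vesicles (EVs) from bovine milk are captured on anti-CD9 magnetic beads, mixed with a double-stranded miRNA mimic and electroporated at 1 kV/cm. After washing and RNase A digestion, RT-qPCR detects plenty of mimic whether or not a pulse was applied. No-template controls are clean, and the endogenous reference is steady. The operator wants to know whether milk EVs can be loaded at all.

The telling detail is the strong signal without a pulse, in a sample where mimic touched antibody beads. Duplex RNA sticks to these beads and partly withstands cleanup. It then contributes to both samples and pulls their ratio toward one, which can conceal real uptake.

To correct this, coat the beads with carrier before adding cargo. More RNase is unlikely to help, and repeated washing sacrifices vesicles.

1. Take up fresh, washed EV-beads in half the final volume of electroporation buffer.
2. Incubate with 25 µg/mL poly(A) RNA for 5 minutes at room temperature, and leave it in. This is the essential change. Stem-loop TaqMan assays tolerate it, but poly(A)-tailing assays need checking.
3. Make up the volume and add mimic to 10 ng/µL.
4. Run 0, 1 and 3 kV/cm with short pulses, first testing plain buffer for arcing. The strongest field, 600 V across 0.2 cm, may load best.
5. Move samples straight into 5 mM EDTA and chill on ice for 45 minutes.
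6. Give one magnetic wash in Tris-EDTA containing 200 µg/mL RNase A, then rotate in a fresh portion for 20 minutes at room temperature.
7. Calculate enrichment as E_mimic^ΔCt_mimic / E_reference^ΔCt_reference, with E the per-cycle amplification factor and ΔCt the unpulsed Ct minus the pulsed Ct.

If background persists, try three days at −20 °C in the RNase solution. Check split samples first, since a reference such as U6 can fall by half, and match blocking and storage within every comparison.

These settings are unproven for milk EVs. Accept the fix if the unpulsed signal drops and enrichment climbs with field. Include spike-in-normalised beads without EVs, which will exaggerate adsorption, and confirm that detergent makes the cargo nuclease-sensitive, because pulsing can produce resistant aggregates.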